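How early can you declare success? Stem cells steered towards pancreas may acquire both expected identity markers and still give few insulin-producing cells, possibly because they have also taken on intestinal character. Counting marked cells overestimates the useful ones.

In plants with faulty DNA repair, chromosomes may appear rescued at the first meiotic division, only to shatter at the second. Their attachment to sister chromatids probably conceals the breaks. Both assessments stop before the decisive test.

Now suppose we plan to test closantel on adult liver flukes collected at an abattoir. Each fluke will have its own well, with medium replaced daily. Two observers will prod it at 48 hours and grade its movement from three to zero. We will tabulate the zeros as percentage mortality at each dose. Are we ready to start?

We too would be awarding the final result at an intermediate stage, and so including cases that never get there. A zero is like those markers or unbroken outlines. It could make a paralysing dose look lethal, however well our observers agree.

Juvenile flukes can be utterly still yet alive for days, even at a thousand times the concentration that halves movement. Adults need their own check. Add an independent viability test, such as fluorescein diacetate and propidium iodide staining, and first establish that it distinguishes fresh adults from heat-killed ones. Apply it straight after scoring. Until that is done, head the column "immobilised" and enter mortality as "not determined".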